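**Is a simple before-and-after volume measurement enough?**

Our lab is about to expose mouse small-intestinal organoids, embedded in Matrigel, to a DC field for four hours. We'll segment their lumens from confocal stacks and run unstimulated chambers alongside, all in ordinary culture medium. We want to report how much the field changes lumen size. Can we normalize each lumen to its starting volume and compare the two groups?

**Best answer**

Yes, that design suits your preparation.

Extra steps come in with MDCK-II domes, which are blisters in a monolayer attached to a dish. They deflate in a field while the surrounding cells migrate, and inflate where a PI3K inhibitor stalls the migration, so their shrinkage cannot simply be read as outward transport. You are working with mouse intestinal organoids in gel. These inflate in a field without any stalling, and ordinary drug-free measurement is appropriate.

Segment every lumen with the same settings and take its average volume before stimulation as V₀. Plot V/V₀ against time for each organoid, using matching time points in the unstimulated chambers. Average the organoids within each chamber, then compare stimulated and unstimulated chambers across your independent preparations.

The difference between the groups at four hours answers your question, and the full curves show how quickly it develops. Go ahead in your normal medium, and report that difference as field-induced lumen swelling, together with the field strength and exposure time.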